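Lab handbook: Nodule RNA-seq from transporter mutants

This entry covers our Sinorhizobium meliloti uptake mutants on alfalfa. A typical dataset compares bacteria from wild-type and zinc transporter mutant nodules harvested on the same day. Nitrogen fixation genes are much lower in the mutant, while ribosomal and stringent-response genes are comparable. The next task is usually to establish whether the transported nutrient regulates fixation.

Such data arise when wild type activates a programme and the mutant does not, through either specific regulation or general inactivity. Sequencing measures shares of the RNA pool, so normal housekeeping and starvation transcripts fit both explanations.

1. Install an unrelated, chemically inducible fluorescent reporter in both strains and test it in culture. Constitutive fluorescence will not do, because old protein lingers.
2. Induce separate plants soon after bacterial entry and on the sequencing day, including vehicle controls. The first pulse checks delivery, and the second tests responsiveness when it matters.
3. Label all bacteria independently and calculate positives divided by total for each plant, using vehicle to define positive. Compare with same-day wild type, because few cells may respond. Dark wild type makes the run uninformative.
4. Measure viability alongside, because death also abolishes induction. Mature alfalfa bacteroids do not form colonies, so supplement plating with a viability stain.
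5. Record quiescence if living mutants lose their early response. Pursue regulation or nodule conditions if they keep it.

Do not presume quiescence, since the precedent is a single species in macrophages.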